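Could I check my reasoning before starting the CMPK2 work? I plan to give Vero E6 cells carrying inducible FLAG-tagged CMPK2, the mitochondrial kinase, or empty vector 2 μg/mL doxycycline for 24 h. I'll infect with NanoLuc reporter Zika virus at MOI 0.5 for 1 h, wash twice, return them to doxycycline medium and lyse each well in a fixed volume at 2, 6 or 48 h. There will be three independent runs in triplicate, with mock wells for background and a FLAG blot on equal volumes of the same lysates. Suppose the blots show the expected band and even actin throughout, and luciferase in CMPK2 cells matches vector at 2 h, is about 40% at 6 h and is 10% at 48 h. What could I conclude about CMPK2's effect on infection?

I first want to know whether less light means less virus here. Luciferase assays were developed for healthy, comparable cultures making their own reporter, so they assume similar cell numbers and little enzyme arriving from outside.

An overexpressed mitochondrial protein could break the first assumption by killing cells or slowing growth. But explaining my readings that way requires roughly 60% fewer cells at 6 h and 90% fewer at 48 h. Because equal volumes of the same lysates are blotted, losses that large should show up in actin, and actin is even. A modest difference could hide in a blot, but hardly a tenfold one. NanoLuc also needs no ATP, so altered mitochondrial energy supply wouldn't directly dim the reaction.

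The second assumption is weaker, since reporter virus stocks can carry free NanoLuc that survives two washes, and mock wells won't reveal it. That could supply much of the 2 h signal, so I wouldn't treat the match as proof of equal entry. However, equal carryover would shrink the later differences rather than create them.

I would conclude that induced CMPK2 restricts Zika reporter virus infection in Vero E6 cells, lowering viral gene expression about 2.5-fold by 6 h and tenfold by 48 h, without cell loss accounting for it. The timing is consistent with an early step after entry, such as translation or initial RNA replication, with the gap widening during spread, although these readings alone don't identify which step.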